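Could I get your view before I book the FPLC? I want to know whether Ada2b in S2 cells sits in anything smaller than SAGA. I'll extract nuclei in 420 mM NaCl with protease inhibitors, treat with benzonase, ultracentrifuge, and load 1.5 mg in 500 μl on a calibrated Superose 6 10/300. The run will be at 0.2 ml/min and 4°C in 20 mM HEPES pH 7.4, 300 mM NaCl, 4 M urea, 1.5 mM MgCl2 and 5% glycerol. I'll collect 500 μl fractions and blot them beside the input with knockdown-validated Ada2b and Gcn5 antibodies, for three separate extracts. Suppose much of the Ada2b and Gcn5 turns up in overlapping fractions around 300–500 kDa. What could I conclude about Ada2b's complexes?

The ingredient that matters most here is the 4 M urea in your running buffer. Many protein assemblies begin to dissociate at roughly 1–3 M, and at 4 M some subunits will partly unfold. Your 0.5 ml sample will exchange into that buffer early on the 24 ml column. At 0.2 ml/min, material eluting around 14–16 ml spends roughly 70–80 minutes there, whereas urea-driven dissociation often takes seconds to minutes. Dilution discourages reassembly, and neither the cold nor 5% glycerol will offer much protection.

SAGA, at about 2 MDa, is therefore unlikely to survive intact. Ada2b and Gcn5 bind directly and might stay together as a released module. Alternatively, separate unfolded chains could elute much earlier than their masses predict and overlap by chance, making a globular calibration misleading. Validated antibodies and the input lane would look fine in either case. The load and flow rate are reasonable, and the salt is a much smaller concern.

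You could not conclude that cells contain a smaller Ada2b complex, because the likeliest source of that peak is SAGA breaking up on the column. Before booking, remake the buffer without urea and recalibrate in it. Blot for a SAGA core subunit such as Spt3 to confirm that intact SAGA elutes early. If a distinct 300–500 kDa Ada2b peak persists without that subunit, and Gcn5 co-immunoprecipitates with Ada2b from those fractions, you will have good evidence for a smaller complex.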